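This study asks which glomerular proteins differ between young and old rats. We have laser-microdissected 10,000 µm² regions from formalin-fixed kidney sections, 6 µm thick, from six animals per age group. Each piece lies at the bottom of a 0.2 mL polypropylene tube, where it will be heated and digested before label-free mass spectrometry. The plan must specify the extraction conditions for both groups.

We will use our standard low-input buffer, including dodecyl maltoside (DDM). This detergent can reduce identifications when tissue is processed in droplets hanging from Teflon, where there is probably little adsorption to prevent. Our samples stay in polypropylene tubes, whose walls can bind much of a small sample, so the usual reason for including it applies. Both age groups will receive the same concentration. Because detergent findings vary among laboratories, we will confirm normal identification counts on spare glomeruli, against a blank, and then process the study as usual.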